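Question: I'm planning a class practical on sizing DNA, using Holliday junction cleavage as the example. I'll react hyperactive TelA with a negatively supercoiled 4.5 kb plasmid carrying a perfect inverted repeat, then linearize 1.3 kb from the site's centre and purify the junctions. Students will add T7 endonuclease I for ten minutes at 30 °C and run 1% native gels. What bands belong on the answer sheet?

Best answer: Most people would worry about making enough junction, but you react the plasmid while it is negatively supercoiled, which favours recombination.

I'd look instead at using a special substrate to illustrate a general rule. An enzyme's familiar products reflect the molecules on which it was characterized, and a different molecule may be cut into different pieces. The classroom diagram shows two opposing strands being cut, which for you means 4.5, 6.4 and 2.6 kb. With only those on the sheet, students who saw smaller fragments would think that they had ruined the digest or misread the ladder.

Smaller fragments are what they should expect. Junctions formed by hyperactive TelA at a perfect inverted repeat come out of even a short T7 endonuclease I digest mostly as lone arms, consistent with cuts in all four strands. This is reproducible, though it rests on qualitative gels from one system. Don't teach symmetry as the established cause, or count on an asymmetric centre to recover the diagram, since one such site can give either outcome.

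Put 3.2 and 1.3 kb down as the dominant bands, and explain that the smaller is dimmer despite being equimolar. Accept 4.5, 6.4 and 2.6 kb as weaker extras. Give each bench two controls: junction without nuclease, to reveal arms carried over from ordinary telomere resolution, and unreacted linear plasmid with nuclease, to test whether the site itself gets cut.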